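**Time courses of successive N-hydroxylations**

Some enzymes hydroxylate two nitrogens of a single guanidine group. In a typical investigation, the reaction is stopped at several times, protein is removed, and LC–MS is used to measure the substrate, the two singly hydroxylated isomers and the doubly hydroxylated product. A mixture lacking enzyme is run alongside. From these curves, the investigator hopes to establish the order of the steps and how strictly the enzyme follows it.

A compound with one hydroxyl need not precede the compound with two. Dihydroxyguanidines can be labile, and losing the first-added hydroxyl creates what looks like an alternative intermediate. The control lacking enzyme stays clean because it has no such product to lose.

The remedy is to let the real samples age. Analyze them promptly at a uniform delay, distinguishing isomers by MS/MS fragments validated with standards. Then hold them at room temperature and measure again, against an internal standard, hours, a day and a week later. A species that increases while the dihydroxy compound declines can arise without enzyme.

To judge the size of the effect, fit calibrated dihydroxy concentrations to D(t) = D₀exp(−kt). With f defined as isomer gained over D lost, decay accounts for approximately f·k·∫D dt during reaction and handling. Much more than this suggests an additional source, provided decay is similar before and after quenching.

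The evidence for this behavior is narrow, so confirm each case. Supply both isomers separately as substrates, and check whether the suspect one appears only after the dihydroxy product.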